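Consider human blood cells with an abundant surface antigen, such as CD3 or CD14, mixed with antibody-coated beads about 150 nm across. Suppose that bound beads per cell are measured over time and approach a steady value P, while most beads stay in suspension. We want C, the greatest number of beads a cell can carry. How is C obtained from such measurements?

The plateau of a single incubation rises with bead dose, whereas capacity is fixed. Hence P establishes only that C ≥ P. Indeed, P can be just C/3 to C/2 with roughly 95% of beads unbound.

Now pellet the cells, supply more beads and incubate again. Let L(n) be the load after round n, minus that of antigen-negative controls. If L(n+1) exceeds L(n), then L(n) was below C, whatever halted binding. This argument does not show that rounds outperform one incubation of matching total dose and duration. Continue until L(n+1) ≈ L(n), even at a higher dose, and take that load as C.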